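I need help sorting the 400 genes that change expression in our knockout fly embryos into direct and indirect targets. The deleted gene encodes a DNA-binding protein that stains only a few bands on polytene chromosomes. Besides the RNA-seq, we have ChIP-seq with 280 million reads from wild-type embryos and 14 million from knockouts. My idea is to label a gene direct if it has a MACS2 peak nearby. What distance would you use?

Missing peaks could matter more than distance. At a twentyfold depth imbalance, MACS2 may find only half the sites it would in control-sized samples, despite its scaling, and you would mislabel those targets as indirect. The evidence is limited to one factor and early software, so check your own data.

Sample 5% of the ChIP reads five times, with duplicates still present (`samtools view -b -s 1.05`, then 2.05 and onward). Call these and the complete library against the knockout at q = 0.05. If the complete library finds less, work from the samples.

To test completeness, call each sample using `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Compare every pair by irreproducible discovery rate, keeping peaks that consistently pass 0.01. Should these differ from the default sample calls, try other depths.

Then inspect related genes, flag weak additions separately, and confirm sites by ChIP-qPCR against knockouts. Start with 2 kb from transcription start sites and review each assignment by eye.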